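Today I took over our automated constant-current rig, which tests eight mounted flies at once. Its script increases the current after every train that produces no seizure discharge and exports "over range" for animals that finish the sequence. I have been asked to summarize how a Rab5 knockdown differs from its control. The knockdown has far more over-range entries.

Stepping current automatically still exposes each fly to weak trains first. These may suppress later seizures despite pauses, and unevenly between genotypes, so "over range" could include initially susceptible animals. Evidence is sparse, which means testing it on this rig.

I will add a second script that begins well above the usual seizure-producing current and ends at the same maximum. After randomizing fresh flies of both genotypes between scripts, I will compare the proportions seizing. Only resistance under both would persuade me that the knockdown is less susceptible at baseline.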